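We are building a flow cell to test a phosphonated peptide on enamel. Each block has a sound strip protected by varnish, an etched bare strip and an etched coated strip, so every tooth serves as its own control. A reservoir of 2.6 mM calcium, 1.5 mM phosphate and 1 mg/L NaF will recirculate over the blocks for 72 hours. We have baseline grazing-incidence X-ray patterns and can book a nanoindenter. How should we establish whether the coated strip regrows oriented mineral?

Most people would run that reservoir as planned and compare hydroxyapatite peaks between strips. However, such a strongly supersaturated feed can leave disordered mineral on both, even with fluoride and an effective coating. The likely cause is spontaneous precipitation, which neither recirculation nor a shared tooth rules out. Your most important change is to deposit mineral more slowly and for longer.

1. Fill the main reservoir with artificial saliva and note its composition. Run your original buffer through a separate loop for comparison.

2. Before mounting blocks, circulate each liquid at 37 °C for a day. Watch for sediment and read extinction at 405 nm, frequently at first. A rise suggests bulk precipitation, and a subsequent drop can mean crystallization. If the main feed precipitates, reduce calcium, phosphate or pH and check again, since even half strength may crystallize.

3. Pilot with bare strips and strips carrying the unmodified peptide. Prefer a feed that leaves both with little new mineral.

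4. Renew the reservoirs daily, and remove blocks at about three and six days. Surface repair takes days, however quickly mineral converts in solution.

5. Section across the strips and look for aligned crystals continuous with the underlying enamel. Finding hydroxyapatite peaks is not enough, because a random deposit gives them too.

6. Uncover the sound strip, indent all the strips, and calculate hardness recovery as (treated − etched)/(sound − etched). Measure the etched value before incubation.

If all exposed strips end up disordered, revisit the feed before blaming the peptide. If a thin ordered layer appears only on the coated strip, keep the pump running for more days.

These conditions come from limited in vitro work on one peptide family, and saliva may help through crystallization inhibitors as well as lower supersaturation. Let your pilot confirm that they suit a flow cell.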